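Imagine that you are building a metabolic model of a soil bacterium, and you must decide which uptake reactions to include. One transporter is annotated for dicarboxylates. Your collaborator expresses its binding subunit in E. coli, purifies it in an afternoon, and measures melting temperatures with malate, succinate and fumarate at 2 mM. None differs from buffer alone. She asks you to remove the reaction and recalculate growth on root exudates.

Notice that this protein was made in a cell that contains all three candidates, and nothing was done to empty its binding site. It may still be carrying one.

Some of you will object that, at equilibrium, adding more ligand should stabilise it further. That is indeed the prediction. Nevertheless, such a protein can show no shift with millimolar true ligand, then gain about ten degrees with that ligand after exhaustive dialysis. We infer carryover from that recovery, in only a few proteins, so you must test your own case.

Leave the reaction in for now. Ask her to dialyse through four buffer changes with strong stirring, since departing molecules keep getting recaptured, and then to repeat the very same panel. If it stays flat across the dicarboxylates, she should unfold in six molar guanidine hydrochloride, refold through two dialyses, filter, verify a cooperative melt and try again. Shifts of about two degrees or more deserve calorimetry. Delete the reaction today, and your growth predictions may all inherit a false negative.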